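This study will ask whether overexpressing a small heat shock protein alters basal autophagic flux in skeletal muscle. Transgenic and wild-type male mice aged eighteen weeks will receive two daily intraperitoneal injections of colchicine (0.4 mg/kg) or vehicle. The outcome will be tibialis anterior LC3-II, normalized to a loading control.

Flux will be calculated as colchicine minus vehicle LC3-II. Although fed mice generally show accumulation, reports from different laboratories are mixed, and its absence could conceal a genotype effect. We will therefore pilot fed wild types and retain a fed-only design if LC3-II clearly increases.

Otherwise, after verifying blotting, dosing, sensitivity and sample size, we will declare basal flux unresolved. The dose will remain fixed because 0.6 mg/kg risks death. With ethical approval and humane endpoints, we will then add groups fasted during treatment and compare their genotypes separately for induced flux.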